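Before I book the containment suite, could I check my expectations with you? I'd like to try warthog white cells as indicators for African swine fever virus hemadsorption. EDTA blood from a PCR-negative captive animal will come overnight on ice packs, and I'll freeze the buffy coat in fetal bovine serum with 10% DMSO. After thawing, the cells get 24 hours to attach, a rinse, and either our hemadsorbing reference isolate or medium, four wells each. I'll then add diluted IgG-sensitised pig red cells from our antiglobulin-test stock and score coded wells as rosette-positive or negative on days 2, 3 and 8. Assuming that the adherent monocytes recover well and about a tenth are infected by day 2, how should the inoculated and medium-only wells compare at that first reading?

A monocyte that recovers from thawing and spends a day attaching carries Fc receptors whether or not it meets virus. When IgG-coated red cells settle onto it, their clustered antibody engages many receptors at once. Binding follows within minutes to an hour, and some red cells are then engulfed. This is effectively the classic Fc-receptor rosette assay.

The species difference is unlikely to prevent it, since Fc receptors commonly recognise IgG from other mammals, and warthogs and pigs are close relatives. Nor should bovine serum block it, because it contains little IgG. Engulfment may thin the rosettes over time, but a well needs only a few to score positive. The infected tenth will also bind red cells through viral CD2v, but against a much larger population able to bind them through antibody.

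On day 2, both inoculated and medium-only wells should therefore be rosette-positive, probably four of four in each group, and the score will not distinguish infection. Use fresh, washed, unsensitised pig red cells instead, first confirming outside containment that they leave uninfected monocytes rosette-free. Inoculated wells should then be positive and medium-only wells negative.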